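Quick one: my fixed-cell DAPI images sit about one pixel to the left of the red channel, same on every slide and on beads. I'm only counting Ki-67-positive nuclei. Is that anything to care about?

No, that won't affect your Ki-67 counts. A constant one-pixel shift that also appears on beads is a normal registration offset between channels, usually from the filter sets or other optics. Nuclei are typically tens of pixels across, so a DAPI mask still captures almost all of the red signal.

Carry on segmenting on DAPI and scoring mean red intensity per nucleus with a consistent threshold. You'd only need to correct it for fine colocalisation work, in which case you could move the DAPI channel one pixel to the right with Translate in Fiji.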